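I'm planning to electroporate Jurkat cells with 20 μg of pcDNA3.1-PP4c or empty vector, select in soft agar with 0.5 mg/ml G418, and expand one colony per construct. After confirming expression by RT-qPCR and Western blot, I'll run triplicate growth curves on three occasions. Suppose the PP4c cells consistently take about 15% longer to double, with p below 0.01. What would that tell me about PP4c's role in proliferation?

Each soft-agar colony descends from one cell, with its own integration site and its own share of Jurkat's considerable genetic variation. Such clones can easily differ by 15% in doubling time without any transgene. With one colony per construct, your repeats measure the same two clones again, so the p value shows only that those clones differ. Confirming expression doesn't establish why.

The result would therefore tell you very little about PP4c. Compare five or six independent clones per construct, treating each clone as the replicate, or use several independently selected pools. Better still, make PP4c inducible and see whether the same cells slow on induction and recover on withdrawal.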